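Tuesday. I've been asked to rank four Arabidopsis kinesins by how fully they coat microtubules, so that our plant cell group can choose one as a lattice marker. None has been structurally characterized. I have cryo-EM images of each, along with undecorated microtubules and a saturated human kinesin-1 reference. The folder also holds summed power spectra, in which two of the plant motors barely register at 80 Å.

Nothing tells me these motors sit equally still. A rocking head contributes little at 80 Å even when every site is filled, so ranking the spectra could discard a perfectly good marker. I need real-space sums, made without favouring segments that look coated. After averaging along the axis and scaling to the tubulin wall, I'll integrate a generous outer band and place each motor between undecorated (zero) and saturated (one). Substantial density with a faint line will mean disorder. Very mobile heads could escape these sums too, so I'll confirm the ranking by co-sedimentation.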